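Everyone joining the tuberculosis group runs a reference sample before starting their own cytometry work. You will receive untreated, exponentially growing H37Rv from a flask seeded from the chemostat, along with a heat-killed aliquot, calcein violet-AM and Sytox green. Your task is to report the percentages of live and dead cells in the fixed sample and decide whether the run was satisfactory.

1. Aim for 90–95% calcein-only and 0–5% Sytox-only. Make no deduction for the cell wall or fixation, because uptake is good and both labels persist.
2. Combine 100 µl dilute culture with 0.5 µl calcein violet-AM (one vial freshly dissolved in 25 µl DMSO) and Sytox at 0.2 µM. Keep it dark at 37°C for an hour, so that esterases act before fixation.
3. Centrifuge for two minutes at about 2,900 × g, then give 30 minutes in buffered 4% formaldehyde. Remove samples from containment only under locally validated inactivation rules.
4. Read calcein at 405 nm excitation (450/50) and Sytox at 488 nm (530/40), including single stains to reveal spillover.
5. Set the calcein threshold on unstained cells, but trace the Sytox boundary around the dual-stained live population, whose background quadrants can miscount. Gate dead cells on the stained, heat-killed aliquot.
6. Investigate readings of 60–70%. Check the gates and the flask's date, since ageing produces double-positives.
7. Repeat with fresh cells whenever strain or medium changes, because the target has been established only for H37Rv in one laboratory.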